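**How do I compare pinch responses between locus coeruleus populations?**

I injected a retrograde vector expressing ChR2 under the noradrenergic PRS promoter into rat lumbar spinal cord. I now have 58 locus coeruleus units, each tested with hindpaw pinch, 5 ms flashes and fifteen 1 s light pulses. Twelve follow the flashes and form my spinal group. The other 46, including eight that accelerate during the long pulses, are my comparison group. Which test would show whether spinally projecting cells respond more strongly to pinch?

**Best answer:** Rebuild the groups first, because those eight probably belong in the spinal one. Retrograde labelling gives small photocurrents, so these slowly charging cells may need tens of milliseconds to fire. Indirect excitation is unlikely, as activating noradrenergic cells appears to inhibit their neighbours. Demanding flash locking can misfile a third to a half of light-excited units and selects for strong expression.

For every unit, compare spike counts in each 1 s pulse with the preceding second. Tag consistent increases (paired permutation test, for example p < 0.01) with matching evoked and spontaneous waveforms, whatever the latency. Call flat or inhibited units untagged if nearby responses confirm illumination.

Then compare baseline-subtracted pinch responses using a mixed model with rat as a random effect. Name the groups "tagged" and "untagged", since some spinal cells escape labelling.

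The loss estimate rests on few cells, the inhibition evidence comes from young rat slices, and other labs' results vary. Check that opsin is restricted to dopamine β-hydroxylase-positive cells, and collision-test some slow responders in your next recordings.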